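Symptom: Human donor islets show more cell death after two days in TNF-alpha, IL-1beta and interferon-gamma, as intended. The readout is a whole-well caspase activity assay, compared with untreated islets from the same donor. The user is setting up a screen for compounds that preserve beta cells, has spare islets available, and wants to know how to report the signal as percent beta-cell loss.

Cause: The signal combines every cell type. In mouse islets, these cytokines kill non-beta cells too, and even streptozotocin loses its selectivity between roughly 1 and 1.5 mM over 16 hours. Mouse findings set no human thresholds, so measure selectivity at your own dose.

Remedy: Combine dispersed islets with their supernatant, apply a fixable viability dye, stain for insulin and run flow cytometry. Divide living insulin-positive cells by all cells, alive or dead, then divide by the untreated fraction. Do likewise for living insulin-negative cells, checking recovery with beads. If both ratios drop, report general islet injury and try a lower dose.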